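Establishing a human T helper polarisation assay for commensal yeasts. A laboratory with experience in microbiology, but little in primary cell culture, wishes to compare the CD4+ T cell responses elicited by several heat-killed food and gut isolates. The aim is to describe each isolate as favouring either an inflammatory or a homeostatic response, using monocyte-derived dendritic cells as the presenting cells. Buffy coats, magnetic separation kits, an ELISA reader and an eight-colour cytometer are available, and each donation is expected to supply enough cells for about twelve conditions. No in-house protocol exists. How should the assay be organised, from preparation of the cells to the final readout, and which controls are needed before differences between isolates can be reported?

I would co-culture yeast-pulsed DCs with allogeneic naive CD4+ cells, comparing every isolate within each donor pair. Run a pilot with only the controls first.

Isolate PBMCs by density gradient and select CD14+ monocytes. Culture them at one million per ml for five to six days in RPMI with 10% FBS, GM-CSF (50 ng/ml) and IL-4 (20 ng/ml), feeding on day three. They should become CD14 low and CD209+. Negatively select naive cells from another donor, aiming for over 95% CD45RA+ CCR7+, and freeze aliquots. Use one serum lot throughout.

Grow the yeasts identically, since growth conditions alter the cell wall. Wash, count, heat at 65 to 70°C for an hour, confirm killing by plating, and freeze single-use aliquots. Stimulate DCs for 48 hours, piloting one, five and ten yeasts per cell. Save supernatants for IL-12p70, IL-23, IL-1β and IL-10 ELISAs, and check viability, CD83 and CD86.

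DCs take many hours to activate TGF-β, which restrains IFN-γ in Th17 cells, so adding T cells early can make a yeast look inflammatory. Your isolates may differ from Candida albicans in timing, so before attributing IL-17/IFN-γ co-production to one, compare 3 and 48 hour priming and test whether active TGF-β1 (20 ng/ml) reverses it.

Wash the DCs and plate 10,000 with 100,000 T cells in round-bottom wells, in triplicate. Collect supernatants on day five or six, then expand with IL-2 (20 U/ml) until day ten to twelve. Restimulate for five hours with PMA (50 ng/ml), ionomycin (1 µg/ml) and brefeldin A. Stain for viability, CD3, CD4, IFN-γ, IL-17A, IL-10, FOXP3 and CD25.

Twelve conditions accommodate six isolates and six controls: T cells alone, unstimulated DCs, LPS plus IFN-γ DCs (Th1), curdlan DCs (Th17), dexamethasone-treated DCs (tolerogenic) and a reference Candida albicans. Set gates with unrestimulated and fluorescence-minus-one samples, and test yeast stocks for endotoxin. Naive cells yield little IL-17, so use autologous memory cells if recall responses are the main interest.

Use at least six independent donor pairs and analyse with donor as a blocking factor. State the priming time, total IL-17+ frequency and fraction of those cells making IFN-γ. Report profiles relative to the controls, since IL-17 also supports barrier homeostasis and activation alone induces FOXP3. Calling an isolate regulatory requires a suppression assay.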